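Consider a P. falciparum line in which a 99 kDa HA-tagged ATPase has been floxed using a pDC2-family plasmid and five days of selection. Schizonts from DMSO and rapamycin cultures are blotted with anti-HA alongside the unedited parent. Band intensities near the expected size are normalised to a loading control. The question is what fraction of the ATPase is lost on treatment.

Add a lane of parasites that express the same Cas9 but have no HA-tagged target. The need for it follows from what the antibody detects.

These plasmids commonly encode 3xHA-Cas9, whose expression can continue after the drug is withdrawn. It contributes a band around 168 kDa and sometimes another around 95 kDa. Call the lower signal F, the untreated ATPase signal T, and the fraction of ATPase lost d. If the two bands are unresolved and rapamycin leaves F unchanged, then:

DMSO signal = T + F

Rapamycin signal = (1 − d)T + F

Apparent loss = d × T/(T + F)

Thus, when F equals T, total removal reads as 50%. The parent has neither T nor F, so it says nothing about their ratio. Nor does integration PCR. Recovering d requires keeping F out of the measurement, which dictates the procedure.

1. Establish whether F can exist by inspecting the plasmid's tags. It is zero if Cas9 lacks HA or is demonstrably gone. In a new design, use different tags for the two proteins.
2. Locate F by loading the added control beside the parent and both treatments, all as schizonts. Its 168 kDa band must be visible, or an empty 95 kDa region means nothing.
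3. Confirm excision by PCR, so that T has reason to fall.
4. Separate T from F with an extended run, and capture the full membrane.
5. Identify T as the band missing from both controls and lost upon excision. Omit unchanging bands shared with the Cas9 control. Then d = 1 − (treated target signal/DMSO target signal).
6. If separation fails, eliminate F with an ATPase antibody, another tag or a proven Cas9-free clone. Subtracting the control lane is unsafe because Cas9 levels may differ between lines.

That F is a breakdown product remains an inference, and its frequency is unmeasured. Check each line by plasmid PCR and with anti-Cas9, whose epitope a fragment may lack.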